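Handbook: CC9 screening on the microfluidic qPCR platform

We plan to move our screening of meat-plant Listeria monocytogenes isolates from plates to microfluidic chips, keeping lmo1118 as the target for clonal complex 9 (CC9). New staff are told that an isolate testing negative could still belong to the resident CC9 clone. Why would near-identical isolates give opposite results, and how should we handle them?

Near-identical members of a CC9 clone can differ in whether they carry lmo1118, and those without it test negative on any instrument. They remain CC9 because seven housekeeping genes define the complex. Deletion through the insertion sequence IS1542, in the plant or during culture, is a possible explanation.

1. Test for CC9 in duplicate, then for the site's other complexes. Positively identifying another complex is what excludes an isolate.
2. Accept only clear positives, because wrong-complex signals can pass Ct ≤ 25 in simplex reactions.
3. Set the chip's cutoff with sequenced isolates, expecting matching complexes to amplify earliest. Ct < 18 largely prevents wrong calls in 10 μL simplex reactions with 5–15 ng DNA, but is untested with other DNA amounts or multiplexing.
4. Check remaining negative and intermediate isolates by prs/plcA qPCR to confirm the species.
5. Sequence every unassigned L. monocytogenes isolate, since genomes identify members lacking the marker. Assign complexes by multilocus sequence typing (MLST), and add to the resident clone those that cluster with it by whole-genome MLST.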